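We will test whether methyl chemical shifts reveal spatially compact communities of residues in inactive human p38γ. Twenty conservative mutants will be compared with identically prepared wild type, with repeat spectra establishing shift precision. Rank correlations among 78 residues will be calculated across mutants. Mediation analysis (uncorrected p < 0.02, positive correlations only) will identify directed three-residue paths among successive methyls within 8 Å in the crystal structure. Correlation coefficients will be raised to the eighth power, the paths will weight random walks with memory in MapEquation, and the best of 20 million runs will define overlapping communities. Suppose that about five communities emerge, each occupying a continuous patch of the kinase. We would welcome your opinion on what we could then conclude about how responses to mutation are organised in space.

Imagine that the five patches turned out to mean nothing, even though the spectra were reproducible and the wild type well matched. Those controls validate the shifts, but cannot see where the crystal structure enters the analysis. Because every step in a path must span 8 Å or less, the random walker can only move between neighbours. MapEquation groups residues among which the walker lingers, so continuous patches are almost guaranteed, even with meaningless correlations.

Could the statistical filtering prevent this? With twenty mutants and uncorrected tests, some paths will pass by chance. The eighth power then makes a correlation of 0.8 about ten times heavier than one of 0.6, sharpening noise into apparent boundaries. Twenty million runs merely optimise the partition of that same network.

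You could therefore describe the patches as a partition of the contact network weighted by shift correlations, but their compactness would not show that mutational responses are spatially organised. To test that, cluster the shift profiles without any distance information and ask whether the clusters are more compact than random residue sets. Also shuffle whole profiles among methyl positions and rerun your full pipeline. I expect the shuffled data to give continuous patches too, so only modularity or boundary stability beyond that baseline would count as evidence.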